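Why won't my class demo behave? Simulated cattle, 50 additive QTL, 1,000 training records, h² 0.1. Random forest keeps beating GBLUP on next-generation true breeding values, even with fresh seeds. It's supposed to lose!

Your demo is probably working. With 50 randomly drawn effects, a few QTL can dominate, and a forest can exploit them while GBLUP shrinks all markers equally. That needs no interactions, and 1,000 records at h² 0.1 tend to favour the forest's advantage.

- Rerun with 5,000 QTL of similar effect, excluded from the marker panel. The forest's accuracy should fall while GBLUP's barely moves. If GBLUP now wins, architecture was the cause. BayesB should also do well on your original simulation.
- If the forest still wins, check GBLUP's shrinkage, since variance estimates are noisy here. Fix the residual to genetic variance ratio at 9, with a standard VanRaden matrix, and confirm that animal IDs align.
- In that case, also make sure that the forest trains on phenotypes, with no true breeding values among its inputs.

For class, show both architectures averaged over 20 replicates, since additivity alone doesn't guarantee that GBLUP wins. Add 100 QTL to help locate the crossover, which may shift with your markers and effect distribution.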